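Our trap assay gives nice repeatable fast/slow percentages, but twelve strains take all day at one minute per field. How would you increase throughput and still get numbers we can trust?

I'd save time everywhere except the recording length. In tight traps, a cell can alternate between vigorous motion and long slow spells, so capable swimmers caught in a spell get counted as slow. That can inflate even very repeatable percentages, and shorter clips risk making it worse.

Check your existing movies by plotting each cell's motion score in sliding windows of about 5 seconds. If cells switch, report persistently slow, switching and persistently fast fractions with the observation time. Try over 90% of windows in one state as a provisional definition of persistent. Then cut the movies to 10, 20 and 40 seconds, including your slowest and most intermittent strains. If the persistently slow fraction is still falling at a minute, treat it as an upper bound and record longer. Shorten only if it levels off earlier, within replicate scatter, and confirm on separate movies. Otherwise, short clips are only a screen.

For throughput, get more traps into each field. Use the full sensor or a lower magnification, provided the frame rate holds and the same cells score alike. Saved stage positions, autofocus and overnight batch analysis remove much of the remaining work.

Time one strain from start to finish, too. If loading dominates, prepare the next chip while imaging, or use separate channels on one chip. Stagger the cultures so that all are measured at similar density and time after loading.

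Stop at a preset cell count. At worst, 100 cells gives a 95% interval of about ±10 percentage points, and 400 gives ±5. Run three independent cultures on different days, shuffle the strain order, and measure a reference strain first and last to catch drift.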